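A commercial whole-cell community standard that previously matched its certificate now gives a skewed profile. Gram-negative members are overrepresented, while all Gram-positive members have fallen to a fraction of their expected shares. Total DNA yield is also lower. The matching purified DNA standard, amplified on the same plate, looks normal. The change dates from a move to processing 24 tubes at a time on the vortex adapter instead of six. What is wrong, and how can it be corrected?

The fully loaded vortex is almost certainly beating too weakly to lyse the tougher Gram-positive cells. That explains the skew and lower yield, while the normal DNA standard clears PCR and sequencing.

- Go back to six tubes at full speed for your original time.
- If you need 24, try 15, 20 and 30 minutes fully loaded, and choose the shortest that matches the certificate, since excess beating shears DNA.
- If none does, use a dedicated bead beater.

To confirm, extract the standard under both loads and compare yields before sequencing. If six also fails, check the vortex and adapter for wear.

Re-extract affected samples from reserve material, or flag them as biased, since repeating PCR won't recover the missing DNA. Keep the whole-cell standard in every batch.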